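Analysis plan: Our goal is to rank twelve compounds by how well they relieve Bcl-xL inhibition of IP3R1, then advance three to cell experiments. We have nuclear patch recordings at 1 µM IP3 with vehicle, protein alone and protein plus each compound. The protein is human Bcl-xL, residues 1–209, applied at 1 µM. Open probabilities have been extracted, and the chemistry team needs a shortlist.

The usual approach is to calculate rescue from open probabilities as (protein plus compound − protein alone)/(vehicle − protein alone), but here that denominator may be mere noise. Our construct lacks the C-terminal membrane anchor, which purified Bcl-xL appears to need to inhibit IP3R1. Purified Bcl-2 tolerates the deletion, but that cannot justify it in a relative. Ranking will therefore wait for three checks.

1. We will produce residues 1–233 and confirm the tail by intact mass, because bacterial clipping can escape ordinary SDS-PAGE.
2. We will titrate 8–500 nM protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, normalizing to release without Bcl-xL. Tens of nanomolar should roughly halve release. Good folding cannot substitute for this test.
3. We will compare 0.1, 0.3 and 1 µM full-length protein with vehicle and the truncation at 1 µM IP3, since evidence for the anchor requirement is limited.

Once inhibition is clear, we will repeat the compound recordings with full-length protein, include compound-only controls and rank by rescue.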